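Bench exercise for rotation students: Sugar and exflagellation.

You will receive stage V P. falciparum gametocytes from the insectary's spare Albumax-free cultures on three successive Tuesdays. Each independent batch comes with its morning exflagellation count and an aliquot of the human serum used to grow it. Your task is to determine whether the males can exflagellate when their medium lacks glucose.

1. Supplement 10 mL buffered, glucose-free RPMI with 10 µL serum. Never skip this, because serum-free exflagellation is unreliable even with ample glucose. This 0.1% brings about 5 µM glucose, well under the roughly 100 µM needed for half-maximal activity, whereas 10% would saturate the response.

2. Add 2 g/L glucose to half, creating your positive arm.

3. Wash cells three times at 37°C in the corresponding serum-containing medium. Be quick and consistent, since starvation drains ATP.

4. Trigger exflagellation in the same medium using 100 µM xanthurenic acid at room temperature.

5. Score centres after 20 minutes against the same batch given glucose and 10% serum. Disregard rounding, which also happens without glucose.

6. Each week, run both arms across serum dilutions from 10% to 0.1%, plus zero, because the recommended level has had little testing across strains or pools. Accept a dilution only if all three batches respond fully with glucose and not at all without it.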